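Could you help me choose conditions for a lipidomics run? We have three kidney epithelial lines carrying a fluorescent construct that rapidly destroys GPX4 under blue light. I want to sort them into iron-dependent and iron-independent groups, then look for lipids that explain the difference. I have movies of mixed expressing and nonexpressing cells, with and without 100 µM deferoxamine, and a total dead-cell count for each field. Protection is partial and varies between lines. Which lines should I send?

Hold the samples until you have retested the grouping with a chelator that readily enters cells. Deferoxamine mainly captures external iron. After sudden GPX4 loss, it can save bystanders while the initiating cells still die, probably using their internal iron. Your partial protection could therefore reflect how much death spreads in each line. Preincubating for hours is no dependable remedy.

1. Prepare membrane-permeable 2,2′-bipyridyl at 15.6 mg/mL in DMSO, which is 100 mM. Dilute it 1:1000 into medium for 100 µM.
2. Expose each line to it in the dark. If the cells suffer, reduce the dose or the recording time.
3. Set up bipyridyl, 0.1% DMSO, 100 µM deferoxamine and 3–5 µM ferrostatin-1 as separate conditions with matched solvent. Ferrostatin-1 corroborates ferroptosis, since bipyridyl is not specific to iron.
4. Add everything before the blue light and keep it present. Try 30–60 minutes ahead, although that interval has not been optimized. Late ferrostatin-1 may save only bystanders.
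5. Record which cells express the construct before you illuminate, because the fluorescent tag is destroyed too.
6. Plot percent death against time separately for expressing and nonexpressing cells. Compare each area under the curve with its vehicle control.
7. Verify that GPX4 is still lost during chelation, and illuminate a construct without the degron to measure phototoxicity.

Group the lines by whether bipyridyl protects their expressing cells. Rescue supports iron dependence even where deferoxamine fails. Use the deferoxamine bystander curves to ask whether spread needs extracellular iron. If bipyridyl rescues all three lines, you have no iron-independent group, and the lipidomics needs a different question.

This advice has a small evidence base, the iron's location is inferred, and findings vary among laboratories. Let the paired chelator wells show whether it holds in each line before you pay for the run.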